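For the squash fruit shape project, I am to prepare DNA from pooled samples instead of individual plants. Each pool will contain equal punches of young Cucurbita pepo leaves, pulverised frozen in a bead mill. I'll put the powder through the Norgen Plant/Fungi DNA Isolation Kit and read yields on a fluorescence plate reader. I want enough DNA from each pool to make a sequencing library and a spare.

Pooled or not, this is frozen young squash leaf going into the Norgen kit, so the prescribed 65°C would leave me only about a third of what room temperature lysis recovers. Even melon, watermelon and tomato give around 50% more unheated. I'd keep heating for a grass or a DNeasy prep, and try both temperatures on divided powders before changing anything for other crops, tissues or kits. For these pools, I'll lyse for 10 minutes at roughly 25°C and leave the remaining procedure alone.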